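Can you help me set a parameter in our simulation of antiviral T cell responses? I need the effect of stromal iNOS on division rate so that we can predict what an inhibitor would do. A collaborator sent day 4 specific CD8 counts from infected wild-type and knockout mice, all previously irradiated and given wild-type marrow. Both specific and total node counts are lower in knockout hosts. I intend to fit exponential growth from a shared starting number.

The total counts are down too, which puts your shared starting number in doubt. Most cells in an early inflamed node are bystanders drawn from the circulation. Irradiated hosts lacking iNOS can fail to retain them, along with specific precursors, although unirradiated knockouts do so normally. Your fit would assign that shortfall to division and could predict the wrong sign for the inhibitor.

Ask for uninfected counts from each chimera type, plus infected and uninfected intact mice of both genotypes, using the same nodes. The defect is not firmly established, so these data need to settle it for your animals. Regress log total count on group, infection and their interaction, then repeat for bystanders. Exponentiating each group's infection effect gives its fold swelling, and the interaction intervals compare groups.

Fit a net expansion rate only if swelling is comparable, and check its direction against intact knockouts. It will still include death and exit. If knockout hosts remain near onefold while controls swell, mark the parameter as unidentified and simulate effects in both directions.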